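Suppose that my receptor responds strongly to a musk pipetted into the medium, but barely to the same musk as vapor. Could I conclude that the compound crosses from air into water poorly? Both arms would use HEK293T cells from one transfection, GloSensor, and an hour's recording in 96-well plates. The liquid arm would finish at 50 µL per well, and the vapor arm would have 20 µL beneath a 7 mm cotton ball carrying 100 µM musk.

Best answer: To blame delivery, you need the detector to be equally capable in both arms, and yours is housed differently in each. An adjustment that seems to favor one route is especially easy to overlook, because it feels conservative. Yet if it also disturbs the system that makes the signal, it can produce the very deficit you're trying to explain.

You would be tempted to say that the vapor failed even with so little liquid in its way. However, the cells in that arm may be drying, under osmotic strain or lower on substrate. The cause isn't established, but you could be attributing to the musk a weakness that comes from your wells.

In vapor GloSensor assays, shallower medium lowers the response, contrary to what diffusion suggests. Using 20 µL in place of 50 µL cuts the peak roughly threefold, and it does so for a fairly soluble phenol as well as for a musk. Your result therefore wouldn't establish poor transfer.

If you want to examine the shallow condition, add forskolin directly to the medium at both volumes, at one final concentration. A weaker response at 20 µL would implicate the cells or reporter. For the actual comparison, run both arms at a final 50 µL, each with unstimulated wells of that volume to subtract.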